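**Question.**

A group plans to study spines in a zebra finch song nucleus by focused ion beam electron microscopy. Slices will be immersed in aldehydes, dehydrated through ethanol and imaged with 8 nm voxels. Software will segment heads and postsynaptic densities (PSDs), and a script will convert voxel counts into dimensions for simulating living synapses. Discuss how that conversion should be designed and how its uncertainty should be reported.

**Model answer.** Voxel size gives dimensions in the finished block, whereas the simulation needs those that existed before any chemistry. Preservation acts unevenly, because delicate structures yield while robust ones hold. Routinely fixed sea urchin embryos, for instance, keep their cell bodies but lose the slender projections bearing a signalling protein, so its reach is underestimated.

Here the vulnerable part is plausibly the watery head, and the resistant part its protein-rich PSD. If so, direct conversion would exaggerate calcium concentration changes, while enlarging the whole reconstruction would exaggerate PSD areas and hence conductances.

The script therefore needs a separate factor for each structure. In similarly prepared mouse cortex, heads can shrink with no change in PSDs, which suggests starting at ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. Even the mouse findings conflict, so their relevance to finches must be tested. The group should high-pressure freeze matched tissue from the same birds, derive its own factors from around 300 profiles per condition, and report both the variation between birds and the simulations with and without correction.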